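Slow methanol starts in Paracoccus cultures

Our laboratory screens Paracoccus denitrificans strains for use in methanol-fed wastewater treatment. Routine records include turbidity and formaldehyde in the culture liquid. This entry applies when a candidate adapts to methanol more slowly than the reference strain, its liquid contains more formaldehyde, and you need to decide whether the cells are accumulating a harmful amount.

1. Plan to measure the cells themselves, because a leaky strain can put several times more formaldehyde into the liquid without internal buildup.
2. Inoculate candidate and reference near OD600 0.2 in identical medium, since thin, lagging cultures yield too little material.
3. Sample and count colonies every two to three hours, so that brief peaks can be matched to cell death.
4. Spin 5 mL promptly at 16,000 × g. Remove and keep all liquid, because carryover inflates the result.
5. Release the contents by bead-beating in a small, known buffer volume for five one-minute rounds, icing for two minutes after each.
6. Incubate 50 µL cleared lysate with 50 µL of 34 mM alkaline Purpald for 20 minutes. Develop the colour with a fixed volume of 33 mM periodate and read against fresh standards at 550 nm.
7. Multiply by buffer volume over total cell volume to correct for dilution.
8. Suspect toxicity when internal excess accompanies falling counts. Normal pools and counts with high external formaldehyde and formate suggest carbon loss. These correlations come from a few Methylobacterium mutants, so rely on your own reference and verify spike recovery.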